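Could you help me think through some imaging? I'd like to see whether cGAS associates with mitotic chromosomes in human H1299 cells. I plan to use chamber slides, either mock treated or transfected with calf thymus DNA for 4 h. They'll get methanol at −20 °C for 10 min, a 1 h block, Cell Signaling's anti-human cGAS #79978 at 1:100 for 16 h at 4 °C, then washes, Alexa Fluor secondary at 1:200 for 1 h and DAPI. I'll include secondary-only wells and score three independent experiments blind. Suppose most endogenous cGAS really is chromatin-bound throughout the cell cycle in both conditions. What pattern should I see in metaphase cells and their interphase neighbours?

Methanol fixation retains chromatin-bound proteins well, so the stain should largely follow the DNA. At metaphase, that DNA is condensed into a compact plate, which makes association easy to see.

Could the antibody be binding something else? Secondary-only wells won't test that, and cGAS-depleted cells would be the formal check. However, to mislead you, an off-target signal would have to rival cGAS itself and, to mimic your result, follow the chromosomes through division. Nothing here suggests that. Ordinary background would add some haze without hiding the plate.

Transfected DNA can recruit the small free pool of cGAS, so those wells may also contain cytoplasmic foci, some DAPI-positive, while the bulk stays on chromatin.

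In both conditions, expect bright cGAS staining that overlaps DAPI on the metaphase chromosomes, with much dimmer surrounding cytoplasm. Interphase neighbours should show mainly nuclear staining, usually less intense because their chromatin is more spread out, and any micronuclei may stain too. Secondary-only wells should be nearly dark.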